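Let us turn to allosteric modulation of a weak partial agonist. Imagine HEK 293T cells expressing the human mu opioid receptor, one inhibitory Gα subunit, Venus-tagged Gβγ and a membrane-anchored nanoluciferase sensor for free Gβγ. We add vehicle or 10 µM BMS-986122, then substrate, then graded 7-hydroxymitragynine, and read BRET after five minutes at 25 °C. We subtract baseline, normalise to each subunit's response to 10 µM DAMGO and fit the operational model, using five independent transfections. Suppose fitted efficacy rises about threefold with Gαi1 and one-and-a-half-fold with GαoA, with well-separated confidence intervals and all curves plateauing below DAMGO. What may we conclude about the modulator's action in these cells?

The obvious reading is that BMS-986122 acts as a positive allosteric modulator, raising the efficacy of 7-hydroxymitragynine with both subunits, and by about twice as large a factor with Gαi1 as with GαoA.

What could undo this is a ceiling. If the receptor already coupled so efficiently to GαoA that the agonist nearly exhausted the available G protein or saturated the sensor, a real gain in efficacy would have little room to show as a higher plateau. We might then mistake a limit of the assay for a preference of the modulator, and the fitted efficacy would be poorly constrained.

For that explanation to work, the GαoA curves would have to be pressed against the system's maximum. Yet every curve plateaus below the DAMGO response for the same subunit, so we know that the cells and sensor can report more than they did. The operational model also allows for the diminishing gain in response as the maximum is approached, and the well-separated confidence intervals from five transfections tell us that the estimates are precise enough to distinguish.

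Nor do we need the two subunits to be expressed or coupled equally well. Each fold change compares modulator with vehicle for the same subunit, so fixed differences in receptor number and coupling efficiency largely cancel, while normalising to DAMGO deals with the different sizes of the BRET window.

The first reading therefore holds. In these cells and under these assay conditions, we conclude that 10 µM BMS-986122 enhances the efficacy of 7-hydroxymitragynine at the mu receptor in a manner that depends on the Gα subunit, about threefold through Gαi1 and one-and-a-half-fold through GαoA.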